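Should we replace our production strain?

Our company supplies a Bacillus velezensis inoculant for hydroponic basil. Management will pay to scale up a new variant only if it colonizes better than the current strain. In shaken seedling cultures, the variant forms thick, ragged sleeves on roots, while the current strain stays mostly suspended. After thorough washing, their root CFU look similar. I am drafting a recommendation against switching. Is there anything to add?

Hold the recommendation, because your wash may have created the tie. Those sleeves are probably biofilm, and whatever sloughed off went uncounted. The same fragments might help the variant settle on neighboring plants.

Colonize two groups of at least six seedlings per strain for 48 hours. Give each just two gentle dips, leaving attached material alone, and photograph additional plants before and after. Plate roots from one group. Transfer the others individually into clean medium next to an uninoculated, sterile seedling. After two days at around 90 rpm, dip and plate that second plant's root.

For both harvests, sonicate in 1 mL of saline until recovery stops rising, check under a microscope that aggregates have separated, and compare mean log CFU per millimeter of root.

If the variant visibly sheds a lot and establishes better on the second plant, that should outweigh the tie. If it leads in neither assay, your draft stands. The evidence for this approach is limited to one lineage in hydroponics, and better spread does not establish better growth, so test crop performance before scaling up.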